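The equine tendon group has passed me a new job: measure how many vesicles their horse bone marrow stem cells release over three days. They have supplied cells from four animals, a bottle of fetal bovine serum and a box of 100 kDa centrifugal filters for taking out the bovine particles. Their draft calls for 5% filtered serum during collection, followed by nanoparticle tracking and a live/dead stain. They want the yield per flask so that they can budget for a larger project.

A flask's particle count reflects how many cells it holds, how much each releases, and what the serum contributes. Those filters would cut the serum's contribution, but they would also take nearly nine-tenths of its protein, including growth factors. Growth and yield could then fall, even with 10% serum, while my live/dead stain looked fine.

I will precipitate with polyethylene glycol (PEG), which clears particles comparably and spares about half the protein. To 40 mL of serum I will add 10 mL of sterile 50% w/v PEG 6000. After a night at 4°C and 30 minutes at 1,500 × g, I will save the supernatant, sterilize it by filtration and supplement the medium at 5%.

I cannot assume this thinly tested recipe suits horse cells. Each animal therefore gets a three-day growth curve against 4% untreated serum, which allows for the dilution. For yield, I will subtract the count from cell-free medium handled identically. My report will also say that residual PEG has unknown effects on vesicle release.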